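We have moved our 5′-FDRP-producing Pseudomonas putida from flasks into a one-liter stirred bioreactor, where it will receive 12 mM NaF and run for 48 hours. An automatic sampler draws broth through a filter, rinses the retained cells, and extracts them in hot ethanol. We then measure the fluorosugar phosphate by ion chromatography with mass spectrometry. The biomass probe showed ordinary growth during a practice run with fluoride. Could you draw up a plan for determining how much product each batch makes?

First, change the sampler so that it collects the filtrate, which will probably hold most of your 5′-FDRP. Charge restricts diffusion only across an intact bilayer, and fluoride can damage membranes while the biomass signal looks ordinary. Released product builds up over two days, so the filter extract from a productive batch could be nearly blank.

1. Sample before adding NaF and at about 2, 24, and 48 hours. Keep the filtrate, rinse, and cell extract separately, recording their volumes.

2. Prepare submicromolar standards in spent medium from a nonproducer, and calibrate the other fractions in their own matrices.

3. Spike parallel cell-loaded filters before extraction, and spike the liquids too. Recovery is the measured increase divided by the amount added. Uncorrected losses from heating or drying would exaggerate the share outside the cells.

4. Calculate each amount as concentration × volume ÷ recovery, scaled to the same broth volume. Add filtrate (M), rinse (W), and cells (P). Scale this sum to the reactor volume for batch output, or divide it by the corresponding dry weight to compare runs.

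5. Report M/(M + W + P) as the extracellular share. If P is too low to quantify, insert its quantification limit and call the share a lower bound.

6. Assay the uncharged precursor 5′-FDA in both cells and filtrate by reversed-phase LC-MS, since it need not follow the product.

7. In side cultures, give producers and nonproducers NaF, equimolar NaCl, or no salt. At 24 hours, measure propidium iodide fluorescence per unit of cell density. Extra staining with NaF alone implicates fluoride.

8. Measure the extracellular share of a cytoplasmic marker. A similar product share suggests lysis, while a much larger one suggests export, small-molecule leakage, or breakdown inside cells.

The evidence for this distribution is limited and the exit route is unknown, so let your own runs establish the ratio.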